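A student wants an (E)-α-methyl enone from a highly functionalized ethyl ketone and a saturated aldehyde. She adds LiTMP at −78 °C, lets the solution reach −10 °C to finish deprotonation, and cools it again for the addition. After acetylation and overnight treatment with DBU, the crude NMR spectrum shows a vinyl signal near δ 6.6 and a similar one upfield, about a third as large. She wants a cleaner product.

**What is the smaller signal, and which operation probably caused it?**

It is probably the Z enone. Enolizing such ketones above −30 °C can leave about 25% Z two reactions later. Warming may alter the aldol diastereomer mixture, although this is unproven. An NOE between the α-methyl and γ-protons would confirm that the major isomer is E.

**Would more DBU solve the problem?**

She should not count on it. Although E is more stable, the diastereomeric acetates need not all eliminate to it. She must separate this batch's isomers or start again.

**What should she change, and how can she check it?**

She should stir the ketone with LiTMP (2 equivalents) in THF for 30 minutes at −78 °C, then for 20 minutes at an internal −50 °C and no warmer. The aldehyde (1.5 equivalents) goes in after recooling to −78 °C. Because the evidence covers few ketones, she should take a small batch through the same acetylation and elimination, then compare the crude vinyl integrals.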